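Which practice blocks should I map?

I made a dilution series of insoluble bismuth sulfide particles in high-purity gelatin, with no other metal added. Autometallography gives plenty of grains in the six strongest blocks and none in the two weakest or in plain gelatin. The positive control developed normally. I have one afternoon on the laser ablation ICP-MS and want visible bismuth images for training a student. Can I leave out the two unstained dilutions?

Best answer: Yes, leave them out and start with the strongest block.

Choosing samples by their staining goes wrong when metal may be present in a form the developer cannot reveal. Autometallography responds to reactive inorganic deposits, whereas ablation registers an element whatever it is bound to. In autopsy brain, where the chemistry is unknown, an unstained section can therefore give a clear map, and you would have to ablate the negatives too.

Your blocks contain bismuth only as the sulfide, which is just what the stain develops. For that form, staining is much more sensitive than ablation, and your control shows that the run worked. A dilution too weak to produce grains is very unlikely to produce an image.

Cut adjacent sections, map bismuth-209 and set the background from plain gelatin. Work down the stained dilutions, disregarding signal confined to cut edges, and stop when the image fades. That may happen while grains are still visible, because the instrument should reach its detection limit first.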